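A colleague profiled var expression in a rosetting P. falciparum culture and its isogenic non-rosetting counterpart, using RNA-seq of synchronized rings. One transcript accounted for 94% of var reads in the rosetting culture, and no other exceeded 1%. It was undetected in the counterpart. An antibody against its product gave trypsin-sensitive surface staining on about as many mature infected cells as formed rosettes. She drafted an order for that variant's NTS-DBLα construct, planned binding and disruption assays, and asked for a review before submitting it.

Her plan is sound, and she should place the order.

Absence from the non-rosetting line and matching surface staining can mislead when a selected line has two or more abundant, enriched var transcripts. Cells may then carry a passenger beside the adhesin, and every abundant candidate needs testing in parallel. That appears to be uncommon and has been described in very few cultured lines. Here, one transcript supplies 94% of the reads and the rest are at background, so there is no rival to test.

The usual functional confirmation is enough. She should incubate the NTS-DBLα with uninfected erythrocytes, starting at 100 µg/ml for an hour on ice, and read binding by flow cytometry with known rosetting and non-rosetting domains as controls. She should then test IgG against this domain for rosette disruption at 0.1–100 µg/ml for an hour at 37°C, alongside IgG against an irrelevant variant. If both results agree with her staining, she can assign the adhesin. Constructs for the minor transcripts would add cost without a reason.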